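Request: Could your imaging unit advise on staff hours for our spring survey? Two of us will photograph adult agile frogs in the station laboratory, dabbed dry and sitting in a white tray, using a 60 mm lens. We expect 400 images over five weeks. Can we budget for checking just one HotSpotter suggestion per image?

Reply: That depends on how much of each image will be repeatable. Where a subject has relief and can shift position, some of its apparent pattern belongs to that exposure alone, and true matches slip down the rankings. Your frogs will carry shadows from their skin and muscles, and will have their leg bands partly tucked away. With one suggestion checked, you would enter some recaptures as new frogs.

Since there are two of you, let one hold each rinsed frog by the ankles, briefly submerged in shallow, clean water in that tray, with the legs eased back but still slightly bent. The other shoots straight down, shaded and without flash. Water suppresses glare and shadows, and the hold makes the pose repeatable, so the first suggestion should nearly always find a recapture. Confirm that with verified pairs in a full-sized database before fixing the hours.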